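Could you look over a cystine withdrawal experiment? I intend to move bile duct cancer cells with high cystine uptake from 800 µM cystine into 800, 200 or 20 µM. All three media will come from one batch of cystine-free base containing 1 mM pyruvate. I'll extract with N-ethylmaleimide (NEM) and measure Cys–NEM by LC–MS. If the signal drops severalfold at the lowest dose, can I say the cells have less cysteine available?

Yes, you can. Cys–NEM needs extra care in these cells when pyruvate differs between conditions. Pyruvate binds cysteine in an adduct that NEM extraction depletes, so a steady signal may conceal a change in free cysteine. Your three media share one base and one pyruvate concentration, and you are asking about the direction of a large change in supply. NEM extraction is the right assay for that.

Seed replicate wells for each dose, with spare wells for cell counts or volumes. Change all the media on the same schedule. At harvest, remove the medium, rinse quickly, and extract in 80% methanol containing 0.5 mM NEM and 2 mM ammonium formate, pH 7. The NEM traps the thiol before it can oxidize. Clear the extracts, run them in mixed order, and confirm the peak by retention time and MS/MS. Normalize to cell amount, since withdrawal may affect growth.

You don't need a second set of extracts. If the normalized signal drops severalfold, conclude that cystine withdrawal lowers chemically available cysteine.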